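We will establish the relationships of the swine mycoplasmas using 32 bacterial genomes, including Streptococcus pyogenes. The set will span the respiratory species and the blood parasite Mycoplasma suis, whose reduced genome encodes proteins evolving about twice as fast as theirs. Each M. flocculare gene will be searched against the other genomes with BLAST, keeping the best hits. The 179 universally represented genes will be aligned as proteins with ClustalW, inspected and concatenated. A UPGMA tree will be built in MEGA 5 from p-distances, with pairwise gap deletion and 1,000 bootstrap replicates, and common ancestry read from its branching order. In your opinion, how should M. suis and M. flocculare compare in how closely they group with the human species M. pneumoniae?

I start from the accepted relationships. M. suis is a haemoplasma, and haemoplasmas are allied with the pneumoniae group, whereas M. flocculare sits beside M. hyopneumoniae in the hominis group. By ancestry, then, M. suis is the closer to M. pneumoniae.

Would this tree recover that? UPGMA joins the most similar sequences first, which tracks ancestry only when lineages evolve at similar rates. Here M. suis evolves about twice as fast, and using the same 179 genes does not cancel a difference that affects the whole lineage. If it split from M. pneumoniae at time t, their distance is roughly 3t, against 2T for M. flocculare splitting at the earlier time T. The order reverses once t exceeds about two thirds of T. Because the haemoplasma split is itself deep, I think that is likely. Saturation of p-distances compresses the differences without restoring their order.

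I worry less about gap handling, which should shift distances across so many inspected proteins far less than a twofold rate difference does. Bootstrapping offers no protection, since every replicate carries the same bias.

So I expect the UPGMA tree to group M. flocculare more closely with M. pneumoniae and push M. suis towards the base, probably outside both groups and possibly with high support. That would be a rate artefact, and I would not read ancestry from it. I would use maximum likelihood or Bayesian inference allowing unequal branch rates, preferably with a site-heterogeneous model, root on S. pyogenes, and check stability after removing the fastest sites. M. suis should then fall nearer M. pneumoniae.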